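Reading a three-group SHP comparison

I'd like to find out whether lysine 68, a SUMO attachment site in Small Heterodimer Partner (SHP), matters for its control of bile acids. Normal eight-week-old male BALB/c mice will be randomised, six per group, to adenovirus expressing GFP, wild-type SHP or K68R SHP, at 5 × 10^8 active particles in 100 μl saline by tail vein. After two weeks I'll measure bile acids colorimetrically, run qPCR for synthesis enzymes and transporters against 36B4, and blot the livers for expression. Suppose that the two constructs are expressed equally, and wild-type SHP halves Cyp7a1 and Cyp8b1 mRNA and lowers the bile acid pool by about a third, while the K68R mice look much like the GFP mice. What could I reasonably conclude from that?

Let's put the mice's own SHP under all three columns, because each construct acts on top of it. Could it hide a difference? If it already saturated repression, extra wild-type SHP would do nothing, yet we see both transcripts halved and the pool down by a third. Could feedback lower native SHP and conceal an active mutant? An equally active wild-type protein would be concealed too. The background may affect the size of the contrast, but it doesn't explain it away.

Next we ask what the substitution changes. Arginine keeps the positive charge, and equal expression argues against simple loss of the protein. However, it removes every lysine modification at that position and could alter a local contact, which limits what we can say about SUMO specifically.

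We can reasonably conclude that lysine 68 is needed for most of the ability of added SHP to repress Cyp7a1 and Cyp8b1 and shrink the bile acid pool under these conditions. K68R behaves as a loss-of-function protein, with no evident interference with native SHP, although it may retain some activity. This fits a role for SUMO attachment, and showing reduced SUMOylation of K68R in these livers would strengthen that explanation.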